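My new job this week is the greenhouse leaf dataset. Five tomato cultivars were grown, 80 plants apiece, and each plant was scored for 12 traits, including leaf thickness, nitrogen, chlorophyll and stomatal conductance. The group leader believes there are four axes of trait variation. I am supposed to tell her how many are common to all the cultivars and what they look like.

The standard route is one PCA per cultivar followed by a .95 congruence cutoff, and it undercounts sharing. Independently noisy solutions can miss that mark something like half the time under the most favorable rotation, despite identical true loadings.

So my evidence will be how cheaply I can tie loadings together in one model. Each cultivar's standardized matrix Xᵢ gets loadings Lᵢ = [C, Bᵢ], with C tied across cultivars and s of the four columns left free in Bᵢ.

I'll seed C from all plants and Bᵢ from what is left over. The SVD XᵢLᵢ = UDVᵀ gives scores √80·UVᵀ. Regression on those scores refreshes C using every plant, and Bᵢ using that cultivar alone. I'll iterate to convergence for each s from zero to four.

Calling explained variance R, I want the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], plus a look at the curve in case everything or nothing is shared. Then I'll rotate C by itself and interpret it. Accuracy with five groups isn't established, so I'll compare starts and test on simulated cultivars.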